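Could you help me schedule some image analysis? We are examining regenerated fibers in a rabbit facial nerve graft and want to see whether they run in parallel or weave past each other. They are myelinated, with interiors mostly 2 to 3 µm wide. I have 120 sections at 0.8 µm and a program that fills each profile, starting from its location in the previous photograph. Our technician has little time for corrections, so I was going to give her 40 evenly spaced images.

Give her all 120. With fibers under about 4 µm, the shorter stack could mean nearly half again as many corrections. Across a wider gap, bends, changing outlines and registration errors throw the starting point outside the axon so much more often that having fewer steps does not compensate. An estimate from fiber tilt would miss those effects.

1. Photograph every section at about ten pixels per axon width and align the series. Keep it in grayscale, since binarizing can break thin myelin and let fills escape.
2. Choose a short stretch and a typical mix of fibers, including the finest. Trace them at 0.8, 1.6 and 2.4 µm and compare the summed stops. My estimate has a narrow basis and may differ in a graft.
3. Stay at 0.8 µm unless those totals favor skipping. Forecast her corrections as fibers × 120 × the measured stop rate, and time some to estimate hours.
4. Have her circle unfillable profiles by hand and inspect sudden sideways moves, because a jump between axons could look like weaving.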